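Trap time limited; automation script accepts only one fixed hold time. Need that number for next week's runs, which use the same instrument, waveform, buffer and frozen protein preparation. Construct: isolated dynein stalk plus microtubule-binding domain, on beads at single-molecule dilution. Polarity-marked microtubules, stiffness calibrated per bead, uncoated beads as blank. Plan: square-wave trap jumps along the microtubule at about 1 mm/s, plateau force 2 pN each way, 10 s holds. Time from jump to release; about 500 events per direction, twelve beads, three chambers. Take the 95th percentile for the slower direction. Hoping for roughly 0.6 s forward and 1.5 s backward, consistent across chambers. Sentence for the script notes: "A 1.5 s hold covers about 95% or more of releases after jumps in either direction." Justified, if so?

I need the measured times to reflect release at 2 pN, the tail to be adequately sampled, and the result from 10 s holds to carry over to 1.5 s holds.

Could the jump distort the load? At 1 mm/s, a 100 nm move takes 0.1 ms. A typical bead lags the trap and settles within about a millisecond, so tension should rise to the plateau without overshoot, far faster than release. Stiffness is calibrated per bead, and polarity marking fixes direction. Single-molecule dilution and the blanks address multiple tethers and bare-bead sticking. Any remaining oddities belong to the population the script will meet anyway.

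For the tail, 10 s is nearly seven times the hoped-for percentile, so the occasional attachment outlasting a hold simply ranks above it. With 500 events, about 25 lie beyond the cutoff, giving coverage of 95% give or take two percentage points. Events sharing a bead aren't fully independent, which widens that somewhat, but twelve beads and agreement across three chambers would be enough for "about 95%".

The transfer to next week looks least secure. Instrument, waveform, buffer and protein preparation are unchanged, leaving the hold itself. A shorter hold gives less time to rebind, which could reduce events per jump, but the sentence concerns only the fraction of releases captured. Bonds will also be younger when loaded. If they strengthen with age, that shortens lifetimes and improves coverage. To hurt, they would have to weaken over seconds while unloaded, and this construct has no ATPase cycle to drive such a progression.

What about attachments surviving into the next jump? Roughly 5% of backward events would carry over into a forward hold, where 1.5 s is two and a half times the expected percentile. Very few forward events should carry over the other way, so the backward distribution, which sets the limit, should barely change.

None of this undermines such a narrow, practical statement. If the percentiles come out near 0.6 s and 1.5 s consistently across chambers, the sentence is justified. I would run the measurement as planned and, on that result, set the hold to 1.5 s.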